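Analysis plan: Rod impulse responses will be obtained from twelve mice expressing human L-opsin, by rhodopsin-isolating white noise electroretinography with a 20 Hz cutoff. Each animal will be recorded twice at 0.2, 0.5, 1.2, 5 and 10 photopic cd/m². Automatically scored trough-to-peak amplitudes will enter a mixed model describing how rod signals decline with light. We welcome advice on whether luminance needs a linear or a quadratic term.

Reviewer's comment: Either model treats every entry as more or less of one quantity. Yet amplitude scoring discards shape, so a different signal appearing midway through a series gets fitted as though it were the original.

The doubtful entries are those at 5 and 10 cd/m². From about 2.5 to 10 cd/m², rhodopsin modulation in these mice can yield something like a mirror image of the cone response, only slightly smaller. A quadratic might then fit nicely and suggest that the ordinary rod response recovers in brighter light. Sign-inverting signalling from rods to cones could be responsible, but that is unproven, and the reversal isn't found consistently across laboratories.

Please test for it before scoring. Add L-opsin-isolating and steady-background recordings at every level. For each rhodopsin trace that exceeds noise, ask whether it matches the dimmest rod response or the negated L-opsin response. Use signed correlation, as r² conceals inversion. Give inverted levels their own figure, and choose the model once you know how many rod-shaped levels remain.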